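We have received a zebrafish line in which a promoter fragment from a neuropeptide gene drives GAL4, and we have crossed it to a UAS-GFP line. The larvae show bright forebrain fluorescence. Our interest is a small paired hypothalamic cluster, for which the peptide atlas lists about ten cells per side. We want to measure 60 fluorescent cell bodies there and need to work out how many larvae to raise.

Most people would divide 60 by twenty cells per larva and raise a handful. But a peptide cell glows only if the transgene also works in it. With m peptide cells per side and a probability p of detectable labeling, the yield per side is r = mp. The atlas supplies only m.

A fragment may carry just part of a gene's regulation, so p can be high in the forebrain and tiny elsewhere. In flies, an sNPF-GAL4 line can light the mushroom bodies yet miss nearly all sNPF-containing clock neurons, even with a strong, antibody-stained reporter. Whether your fish line behaves similarly has to be measured.

Identify the cluster with an independent stain in a few larvae, and count GFP cells within it to obtain r. Record f, the fraction of sides you can score. Each larva yields 2rf cells, so k cells require k/(2rf) larvae. At f = 0.75, you need four larvae if r is 10, but forty if r is 1. If r is near zero, change lines.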